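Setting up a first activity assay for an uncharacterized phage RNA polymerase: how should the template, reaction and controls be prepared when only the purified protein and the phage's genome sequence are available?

Start with a runoff assay on PCR fragments carrying candidate promoters from the phage's own genome, since T7's promoter probably won't work.

1. Check the enzyme family by homology. For a T7-like polymerase, search intergenic regions with MEME or PHIRE for a repeated motif of about 20 to 25 bases, especially upstream of the capsid and other late genes.
2. Order three to five candidates as synthetic DNA, keeping about 50 native bases on each side of the motif and extending downstream to give runoffs of 200 to 500 nucleotides. Amplify them, confirm single bands and purify into RNase-free water.
3. Assemble 20 µL reactions at room temperature with 40 mM buffer, 10 mM magnesium chloride, 2 mM spermidine, 5 mM DTT, 1 mM each NTP, RNase inhibitor and 25 to 50 nM template. Run both HEPES at pH 7.5 and MES at pH 6.5, since some T7-like enzymes peak near 6.5 and look weak at T7's usual pH. Check the pH with NTPs and magnesium present. Try 50 and 500 nM polymerase, keeping salt from its storage buffer below about 30 mM.
4. Incubate for an hour at 25 and 37 °C, or near the host's growth temperature.
5. Include no-enzyme, no-template, promoterless and minus-one-NTP controls, plus T7 polymerase on its own template at pH 7.5 to check the reagents. Incubate an intact RNA with your protein to detect RNase.
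6. Treat with DNase, stop with formamide and EDTA, and run a 5 to 6% urea gel with an RNA ladder, staining with SYBR Gold.

A convincing positive is an RNase-sensitive band near the predicted size that requires enzyme, promoter and all four NTPs. Shortening the template's downstream end by 100 bases should shorten the RNA equally, which confirms direction and roughly locates the start.

If the lanes are blank or faint, screen pH 6 to 9 in half-unit steps, 5 to 20 mM magnesium and 0 to 150 mM potassium glutamate, then try supercoiled templates or labeled UTP for sensitivity. If no motif emerges, transcribe pooled fragments spanning the intergenic regions and map starts by 5′ RACE. For an N4-like or multisubunit enzyme, try single-stranded templates too, and consider missing partner proteins.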